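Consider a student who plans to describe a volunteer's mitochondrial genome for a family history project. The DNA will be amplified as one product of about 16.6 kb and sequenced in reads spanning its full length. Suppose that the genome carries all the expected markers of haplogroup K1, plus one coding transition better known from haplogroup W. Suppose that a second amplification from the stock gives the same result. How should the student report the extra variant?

The student should assess it as a private mutation on a K1 background. The same substitution can arise independently on different branches of the human mitochondrial tree.

Reproducing an unexpected variant is insufficient when a genome has been pieced together from separate PCRs. There, the discordant fragment can be the only one from the intended person, so a marker-bearing part of the remainder must also be checked against the stock. This genome, however, comes from a single amplicon. The variant and the K1 markers lie on the same reads, and there are no separately amplified fragments that could have been exchanged.

The ordinary procedure therefore applies. Confirm that base quality and coverage are good at the position, and note the fraction of reads carrying the change. Look it up in a current phylogeny and a population database, in case it defines a known K1 subbranch. Determine whether it alters an amino acid. If it is well supported and defines no such subbranch, report K1 with one private transition.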